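Dear colleague,

Anyone studying R-loops, where RNA has paired with one strand of a DNA duplex, would expect RNase H to remove them all. Yet some withstand it, probably because the other strand adopts a very stable fold. Counting what disappears then gives too few.

Similarly, people verify B-cell vesicles by blotting for the surface protein CD81. From mouse cells given only interleukin-4 it isn't reliably detected, for unknown reasons, although vesicles are there. In both cases the criterion is narrower than the category. Now consider your plan.

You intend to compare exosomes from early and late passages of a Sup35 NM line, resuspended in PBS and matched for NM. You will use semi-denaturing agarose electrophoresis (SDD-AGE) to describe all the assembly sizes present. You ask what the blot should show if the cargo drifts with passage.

Your criterion is narrow as well, so some of your category will escape it. The gel reports sizeable SDS-resistant polymers, and small oligomers are your uncounted R-loops or unrecognised vesicles. If the drift lies there, expect similar lanes and false reassurance.

Such lanes can conceal a marked difference in oligomers. Please give intact vesicles 15 minutes at 37°C in 0.005% glutaraldehyde before any detergent, quench with Tris, and compare bands after SDS-PAGE and blotting. Prepare exosomes bearing only soluble NM too. They can smear after cross-linking when the matching lysate doesn't, and you need to see that background before calling anything an aggregate.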